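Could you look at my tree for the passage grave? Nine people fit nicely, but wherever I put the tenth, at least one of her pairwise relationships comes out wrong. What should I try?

I'd need the tree and pairwise values to place her, but my best bet is that one call is off by a degree. List her nine comparisons with shared SNP counts and uncertainties, then check these in order:

- One call is weak. If the conflict rests on a few thousand SNPs or lies near a cutoff, allow the runner-up relationship. Second and third degree are easily confused.
- The degree is right but the type is wrong. Try sister versus mother or daughter, and grandmother, granddaughter, aunt, niece or half-sister for second degree. Do the same for her closest relatives, since the nine may fit more than one tree. Even at good coverage, lcMLkin can put parent and child among siblings, so check all first-degree pairs with windowed mismatch rates, plus ancIBD after imputation where both exceed about 500,000 SNPs. Parent and child share one copy throughout, while siblings have long stretches sharing zero, one or two.
- Someone is missing, or she is related through both parents. Add unsampled connecting relatives, especially if well-supported values are too high. Long runs of homozygosity in hapROH would point to related parents.
- Her library is contaminated. Suspect this if she looks too distant from all her relatives, and rerun using only damaged reads if enough remain.

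The quickest test is to anchor her to her strongest relationship and see what breaks. One marginal conflict suggests noise, while several solid ones suggest the wrong structure. Use mtDNA and age at death to eliminate options, since a child cannot be anyone's mother.

If two placements survive, show her with a dashed link and report both, or sequence her more deeply.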